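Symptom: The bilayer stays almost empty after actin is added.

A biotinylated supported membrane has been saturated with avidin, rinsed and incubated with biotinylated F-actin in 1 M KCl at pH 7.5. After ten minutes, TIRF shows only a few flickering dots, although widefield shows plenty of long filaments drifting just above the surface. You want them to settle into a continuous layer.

Reload at 50 mM KCl before trying a higher actin concentration. High salt screens the attraction between avidin and actin, and even biotin cannot bind a pocket it never reaches. Expect stationary TIRF lines within minutes. If you must keep 1 M, use neutravidin, which works at both concentrations, or acidic native streptavidin, which needs high salt.

This remedy has mainly qualitative support, so compare coverage with your original chamber. Then test whether attachment requires biotin by loading unbiotinylated filaments separately. If many survive rinsing, replace avidin with neutravidin.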